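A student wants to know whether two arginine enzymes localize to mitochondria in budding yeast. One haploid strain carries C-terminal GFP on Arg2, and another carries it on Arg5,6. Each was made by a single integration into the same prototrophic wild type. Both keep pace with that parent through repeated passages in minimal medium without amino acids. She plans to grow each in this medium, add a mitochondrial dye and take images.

Growth without arginine requires a working pathway, so it reflects all the tags within a cell. C-terminal tags on Arg2 and Arg5,6, each harmless alone, can together cause arginine auxotrophy, although cleavage should leave Arg2's kinase partner untagged. Which pair fails also varies with genotype. It follows that growth evidence, unlike a binding map, clears a strain, but only for the tags and background tested.

Here each cell carries one tag, and these exact strains already grow without arginine. Image them as planned, and compare the GFP signal with the dye.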